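A comparator with activity of its own can shrink an effect, or turn it upside down. Pharmacologists pair the kinase inhibitor IPA-3 with a supposedly inactive relative, PIR3.5, to measure incidental toxicity. In certain leukaemia lines the relative is the better killer, and nobody knows why. Subtract it, and the inhibitor appears to save lives.

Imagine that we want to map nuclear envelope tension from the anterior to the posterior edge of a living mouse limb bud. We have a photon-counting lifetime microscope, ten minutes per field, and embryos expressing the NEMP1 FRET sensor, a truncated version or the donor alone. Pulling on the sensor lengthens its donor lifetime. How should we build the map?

It is tempting to call the inactivated relative zero, but removing one function does not guarantee that nothing else changes. Our truncated protein stands where PIR3.5 stood, with lifetime in place of death. If it reads high, we will map compression onto nuclei that are being pulled.

Most truncated controls read shorter than their sensors. This one reads longer in limb buds, at least in one laboratory, perhaps because its shape changes.

So first fit each whole field to estimate the fast decay, which is probably autofluorescence. Hold that lifetime fixed and extract each nucleus's signal lifetime. Compare all three constructs' means, expecting donor-only to be longest. Check that the truncated protein sits at the envelope and reads alike from edge to edge. Confirm that inhibiting Rho-kinase shortens the sensor's lifetime, and then map regional differences in the full-length sensor itself.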